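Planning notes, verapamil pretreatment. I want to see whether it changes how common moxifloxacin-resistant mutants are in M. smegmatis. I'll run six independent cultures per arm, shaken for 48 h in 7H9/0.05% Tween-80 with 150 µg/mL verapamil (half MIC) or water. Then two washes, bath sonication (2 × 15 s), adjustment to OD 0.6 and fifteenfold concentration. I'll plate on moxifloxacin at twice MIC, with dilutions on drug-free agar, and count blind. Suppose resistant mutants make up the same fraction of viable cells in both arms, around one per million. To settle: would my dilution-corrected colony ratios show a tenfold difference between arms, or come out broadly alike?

The ratio depends on what a colony represents on each plate. A clump gives one colony on drug-free agar, but also grows on moxifloxacin if any member is resistant. Clumping therefore inflates the apparent frequency by roughly the mean number of viable cells per clump. Verapamil is a membrane-active amphiphile and could alter aggregation, but a tenfold artefact would require about ten times more cells per plated unit in one arm. Both arms grow shaken in Tween and are sonicated, which should leave mostly single cells and small groups. A residual difference of up to roughly twofold is more plausible. Washing can strip detergent and allow reaggregation, but sonication follows it, and keeping Tween in the washes helps.

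Verapamil could also persist and potentiate moxifloxacin, which matters at only twice MIC. However, two washes should remove roughly a hundredfold or more of the free drug, and the remainder, including any released from cells, diffuses into a large volume of agar. It should end up far below an active concentration.

Finally, verapamil-stressed cells might tolerate sonication less well or give fewer viable cells per OD unit. Thirty seconds in a bath is mild for mycobacteria, and any loss shared by mutants and susceptible cells cancels because both counts come from the same final suspension.

The dilution-corrected ratios should come out broadly alike, near one per million or somewhat above it. At roughly 10⁹ CFU/mL after concentration, 100 µL would give on the order of a hundred resistant colonies. These handling steps are unlikely to create a tenfold difference between arms.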